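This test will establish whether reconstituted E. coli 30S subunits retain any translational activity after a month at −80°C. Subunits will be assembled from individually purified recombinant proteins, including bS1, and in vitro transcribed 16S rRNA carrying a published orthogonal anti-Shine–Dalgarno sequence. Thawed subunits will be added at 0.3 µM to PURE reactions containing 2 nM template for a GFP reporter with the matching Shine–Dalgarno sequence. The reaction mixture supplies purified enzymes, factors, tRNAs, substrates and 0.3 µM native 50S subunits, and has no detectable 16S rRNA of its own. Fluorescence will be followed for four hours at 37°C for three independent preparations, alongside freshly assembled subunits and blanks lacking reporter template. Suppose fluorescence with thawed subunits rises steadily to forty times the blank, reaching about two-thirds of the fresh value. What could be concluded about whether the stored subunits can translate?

A steady rise to forty times the blank is difficult to explain without synthesis of GFP. The blanks account for fluorescence from the reagents, and transcription of the template alone would not produce a fluorescent protein. What matters, then, is whether anything other than the thawed subunits could have supplied the small subunit activity.

Native 50S preparations can carry over some 30S, and this deserves attention because subunits built on unmodified, transcribed rRNA are generally less active than native ones. A modest contaminant could thus contribute disproportionately, and a blank without template would not reveal it. However, this mixture, with its 50S included, has no detectable 16S rRNA. Any trace below detection would also initiate poorly on a reporter whose Shine–Dalgarno sequence matches the engineered rRNA, though results on this are mixed, with some labs detecting no leak and others up to about 10% of normal expression. Nor is the assembly a plausible source of native particles, since it uses individually purified proteins and RNA made in vitro. Together, these facts make contamination a very unlikely source of so large a signal.

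The comparison with fresh subunits supports a less precise statement. Fluorescence after four hours depends on GFP maturation and the supply of substrates as well as on the number of working ribosomes, so two-thirds of the signal need not mean that two-thirds of the particles survived. Some particles might also recover an active conformation on warming to 37°C. Neither possibility threatens the question being asked, which is whether the stored material has any activity when thawed and used. Likewise, missing rRNA modifications could reduce output from both fresh and stored subunits, but could not create a false positive. Three independent preparations make a single fortunate assembly an unlikely explanation.

The result can be accepted with high confidence, and no further control is needed for this claim. After a month at −80°C, the reconstituted 30S subunits can still work with native 50S subunits to translate the matching reporter into functional protein, yielding about two-thirds as much fluorescence as fresh subunits under these conditions.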